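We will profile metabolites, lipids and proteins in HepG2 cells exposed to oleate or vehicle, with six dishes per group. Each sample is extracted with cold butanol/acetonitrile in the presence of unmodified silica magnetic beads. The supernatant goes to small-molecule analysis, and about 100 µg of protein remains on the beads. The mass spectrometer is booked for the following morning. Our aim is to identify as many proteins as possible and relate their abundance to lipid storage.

We will digest the bead-bound protein with heat-stable rapid trypsin at 60 °C for 40 minutes, although the schedule leaves the night free. This should identify roughly a quarter more proteins than standard trypsin left overnight at room temperature, possibly because heat makes the aggregates accessible.

Each sample will be resuspended in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. We will add 10 µg of enzyme and shake at 1,000 rpm throughout the incubation. The recovered supernatant will receive 50 µL of 2.5% trifluoroacetic acid before desalting.

Digest quality will be judged by protein and peptide identifications, sequence coverage and quantitative reproducibility. Missed cleavages will be secondary because they describe only recovered peptides. An overnight digest can score best on that measure while identifying the fewest proteins.

Support for this choice is narrow and applies to the enzyme, dose, buffer and temperature together. Before using the treated dishes, we will therefore compare both protocols on spare cells, with four replicates each at equal protein input.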